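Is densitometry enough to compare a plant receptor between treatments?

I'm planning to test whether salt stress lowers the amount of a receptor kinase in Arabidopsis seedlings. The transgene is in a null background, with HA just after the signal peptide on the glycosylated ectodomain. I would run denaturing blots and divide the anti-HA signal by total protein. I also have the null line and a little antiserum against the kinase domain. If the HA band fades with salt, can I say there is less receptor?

You can once you know that the HA signal represents the whole receptor pool, so spend some of that antiserum now.

Load the same treated, untreated and null extracts on two gels. Develop one blot with anti-HA and the other with the kinase-domain antiserum. Cross off bands found in the null, and see whether the remaining ones appear in the same proportions with both antibodies. Look especially for a slower band that is strong only with the antiserum.

The reason comes from a mammalian protein. When an M3 muscarinic receptor variant with extracellular HA and CLIP tags is made in HEK293-derived cells, a Roche anti-HA antibody overlooks most of it on blots, because it misses the mature, N-glycosylated form. Your plant receptor may or may not share the problem. If it does, a fading HA band could mean that less immature receptor is present while the total stays unchanged.

If the two patterns match under both treatments, carry on with anti-HA. If anti-HA shortchanges a band, measure the salt response with the antiserum.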